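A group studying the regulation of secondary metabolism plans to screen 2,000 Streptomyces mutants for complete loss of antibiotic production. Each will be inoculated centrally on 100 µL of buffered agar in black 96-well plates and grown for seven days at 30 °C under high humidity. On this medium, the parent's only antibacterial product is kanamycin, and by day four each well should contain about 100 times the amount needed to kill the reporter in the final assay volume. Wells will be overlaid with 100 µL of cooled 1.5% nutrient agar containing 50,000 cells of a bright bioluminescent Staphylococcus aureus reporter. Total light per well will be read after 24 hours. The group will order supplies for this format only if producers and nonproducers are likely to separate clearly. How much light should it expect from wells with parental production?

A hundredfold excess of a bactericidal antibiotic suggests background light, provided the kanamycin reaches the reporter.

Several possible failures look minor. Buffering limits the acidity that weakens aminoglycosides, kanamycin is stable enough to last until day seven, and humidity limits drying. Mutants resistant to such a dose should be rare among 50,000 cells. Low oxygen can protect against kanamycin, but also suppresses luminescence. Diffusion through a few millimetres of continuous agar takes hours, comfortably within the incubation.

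Could cells at the wall still escape? The reader sums the whole well, so a surviving rim would matter. Kanamycin is small and highly water-soluble, however, and the wall is only about 0.3 cm from the centre. Taking a diffusion coefficient near 4 × 10^-6 cm²/s gives a spreading time of roughly 0.3²/(2 × 4 × 10^-6), or 11,000 seconds, about three hours. The drug has three days between day four and the overlay, so even much slower movement would load the agar to its edge.

The overlay is about as deep as that radius, and only a hundredth of the final concentration is needed to kill. Lethal levels should therefore reach its surface long before the 24-hour reading, leaving time for any early glow to fade.

Would nonproducers stay bright? Their colonies may compete with the reporter, but the overlay supplies fresh nutrients and an air-exposed surface, and there is no other antibacterial product.

The group should expect parental wells to read at or near instrument background, far below wells that have lost production. The exact ratio depends on the reader, but clear separation is very likely, and the supplies can be ordered.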